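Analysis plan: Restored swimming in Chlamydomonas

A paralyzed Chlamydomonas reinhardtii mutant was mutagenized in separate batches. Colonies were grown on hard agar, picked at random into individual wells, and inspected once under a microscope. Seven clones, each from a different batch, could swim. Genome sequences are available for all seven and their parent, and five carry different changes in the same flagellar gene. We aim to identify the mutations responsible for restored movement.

We will rank genes by independent recurrence. That ranking can mislead when isolates win a prolonged swimming race, which also selects improvements in normal cells and calls for identically selected wild-type controls. These clones were picked at random and scored individually, so faster swimming was never enriched and those controls are unnecessary.

We will subtract parental variants, include large deletions, and count hits per gene, allowing for gene length and mutation load. The recurrent flagellar gene is our leading candidate. We will test it by checking cosegregation with swimming and rebuilding an allele in the paralyzed parent.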